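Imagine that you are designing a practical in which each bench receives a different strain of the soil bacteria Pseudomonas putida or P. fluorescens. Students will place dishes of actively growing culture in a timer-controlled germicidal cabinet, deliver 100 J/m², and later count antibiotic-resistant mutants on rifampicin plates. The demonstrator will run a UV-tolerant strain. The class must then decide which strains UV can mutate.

Now, the demonstrator's plates will look splendid, and any bench with hardly a colony will conclude that its strain doesn't respond. That conclusion is unsafe. In these bacteria, 100 J/m² shrinks or erases a response you can plainly see at 5 J/m², while the tolerant strain carries on yielding mutants. Severe damage might be shutting down mutagenesis in the cells that survive.

So give the timer a second setting. Dose is irradiance multiplied by time, which means that under a steady lamp you need one twentieth of the exposure. Have each bench divide three independent cultures into unexposed, low-dose and high-dose dishes, and do likewise for controls with and without Pol V. They sample for survival, grow the cells overnight, and find resistant cells per viable cell. Dividing by the unexposed figure gives the induction.

Don't let them read genotypes off those plates. Pol V carriers can fail at the high setting, and P. putida without it succeeds at the low one.

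When you mark the reports, accept a clear high-dose positive, but require the 5 J/m² result before anyone interprets a negative.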